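Dear student,

Read a species distribution model hastily and you may decide that a plant shuns forest, grassland and farmland alike. Yet consensus land cover scores also fall wherever their source maps disagree, so the plant may simply grow in badly mapped country. The quality of a measurement has passed for a property of the place.

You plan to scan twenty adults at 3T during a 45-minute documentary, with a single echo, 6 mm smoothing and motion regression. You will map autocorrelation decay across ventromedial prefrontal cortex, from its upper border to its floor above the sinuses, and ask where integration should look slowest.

Your territory is also unevenly measured, and any score that responds to data quality will trace that unevenness. Decay time is your cover score, and the cortical floor your badly mapped country. The direction has to be learned from fMRI itself: poor signal there can lengthen autocorrelation, probably because breathing, movement and drift add slow noise. The floor may therefore look slowest, whatever its neurons do.

Labs disagree about this, so check. Calculate each voxel's temporal signal-to-noise ratio (tSNR), its mean before denoising divided by its temporal standard deviation. Plot decay time against it and regress it out. Then repeat this in an independent acquisition, and report the gradient as reproducible only if the two residual maps agree.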